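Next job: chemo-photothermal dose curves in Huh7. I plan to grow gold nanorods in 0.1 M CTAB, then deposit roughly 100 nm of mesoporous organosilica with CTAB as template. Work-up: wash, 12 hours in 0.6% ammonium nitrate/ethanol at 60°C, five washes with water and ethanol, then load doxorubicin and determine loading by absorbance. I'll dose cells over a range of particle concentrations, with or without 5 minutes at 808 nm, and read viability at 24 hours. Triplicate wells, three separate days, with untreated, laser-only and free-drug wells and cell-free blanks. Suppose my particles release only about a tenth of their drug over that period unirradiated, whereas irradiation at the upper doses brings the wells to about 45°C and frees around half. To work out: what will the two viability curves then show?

Your curves depend on the carrier being reasonably inert, and CTAB can kill cells at a few micromolar. Ammonium nitrate extraction was developed for ordinary mesoporous silica, where it relies on open pores and electrostatically held surfactant that ammonium can displace. Organosilica is more hydrophobic, and your rods bring their own CTAB layer, but the shell is still porous, hot ethanol dissolves the surfactant well, and 100 nm is a short path over 12 hours. The method should transfer, especially with five further washes.

For a rough comparison, 100 µg/mL of particles at 10% loading would release about 2 µM doxorubicin in the dark. If they retained 0.5% CTAB and a tenth of that escaped, it would give only about 0.14 µM. Rivalling the drug would take much more residue or almost complete leaching, which is unlikely for material that survived your extraction. Empty particles at the top dose would confirm this, and any dark carrier toxicity would be common to both curves.

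The other consideration is that heating depends on particle concentration, so the fivefold gain in release won't apply across the whole range. Dilute wells will warm little. Even at the upper doses, five minutes reaching about 45°C is likely to cause limited killing by itself, although it can increase drug uptake and sensitivity.

Expect both curves to fall with dose, with the irradiated curve dropping further and more steeply. Unirradiated particles should give a shallow decline and look much weaker than free doxorubicin at equal total drug, by up to roughly tenfold on release alone. The two particle curves should lie close together at low doses and separate at the upper ones, where irradiation supplies about five times as much free drug plus mild hyperthermia, bringing viability towards or possibly below the free-drug value. Laser-only wells should stay near 100%. The gap measures the combined benefit of release and heating, and irradiated empty particles would show how much comes from heat alone.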